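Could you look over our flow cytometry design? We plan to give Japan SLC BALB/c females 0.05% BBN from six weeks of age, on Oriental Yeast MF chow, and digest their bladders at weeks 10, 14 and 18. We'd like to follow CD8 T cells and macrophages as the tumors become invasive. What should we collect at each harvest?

Your counts will come from whichever tissue you digest, and most of these bladders will contain no cancer. These females chiefly develop invasive tumors in the renal pelvis or ureter, often on one side. Expect severe weight loss and early deaths, most likely from those tumors. Keep MF throughout, because purified AIN-93G without added alanine largely prevents upper tract cancer through week 17, although bladder cancer still occurs. Collect both pelves, both entire ureters and the bladder separately, confirming tumors histologically. If your question is specifically bladder immunity, use C57BL/6J males.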